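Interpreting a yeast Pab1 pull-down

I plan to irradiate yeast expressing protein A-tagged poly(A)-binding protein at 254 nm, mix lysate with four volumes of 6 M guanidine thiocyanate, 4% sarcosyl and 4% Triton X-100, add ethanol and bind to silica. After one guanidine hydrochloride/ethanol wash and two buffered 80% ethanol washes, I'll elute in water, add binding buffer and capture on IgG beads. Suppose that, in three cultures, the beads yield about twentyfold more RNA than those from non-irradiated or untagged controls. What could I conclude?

Follow the RNA through your two selections. Irradiation covalently joins a small fraction to the proteins touching it. Guanidine and detergents disrupt noncovalent complexes, and silica retains RNA with its attached protein while most free protein washes away. The IgG beads then keep RNA attached to tagged Pab1, leaving free RNA behind.

The tag will unfold in guanidine, which could prevent capture if it stayed that way. However, the ethanol washes remove the denaturant, and protein A domains are small, lack disulfides and refold readily in aqueous buffer. Pab1 itself need not refold, because its link to RNA is covalent. Some complexes may stay on the silica, but that lowers yield and cannot explain your enrichment.

Could RNA reach the beads another way? The untagged control covers bead stickiness, and the non-irradiated control covers association without crosslinking. Both give only about a twentieth of your signal.

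You could conclude that Pab1 directly contacts RNA in the irradiated cells, and that its crosslinked complexes survive silica purification and remain available for affinity capture. The twentyfold figure is enrichment over background, so it does not give the fraction of Pab1 bound. Identifying the transcripts or binding sites would require sequencing.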